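Baker's yeast can gain extra copies of a repeated gene when an enzyme nicks the DNA at both ends of the repeats. Curiously, making both nicks highly efficient can reduce the gain or abolish it. Simultaneous damage may obstruct the repair that adds copies, though this is unproven.

Plant scientists who switch off genes by bathing germinated gourd seeds in carrier bacteria also do better with restraint. A fairly thin suspension affects a much larger share of seedlings than a thick one, possibly because the thick one stresses them. In either field, trying only the strongest version can make a sound idea look useless.

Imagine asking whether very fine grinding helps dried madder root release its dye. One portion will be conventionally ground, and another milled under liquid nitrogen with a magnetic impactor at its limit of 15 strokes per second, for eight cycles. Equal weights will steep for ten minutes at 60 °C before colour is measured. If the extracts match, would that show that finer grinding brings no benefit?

It would show that only if the mill had made a substantially finer powder. Top speed corresponds to the paired strong nicks or the thick suspension, and may shrink the very contrast being tested. Dried root can be twice as coarse at 15 as at 10, leaving about half the surface area. The reason is not established, but a real benefit could be missed.

The eight cycles offer no insurance, because extra grinding does not recover what an excessive rate loses. Look for the finest powder at intermediate speeds, testing 8, 10, 12 and 15 with equal loads and four 3-minute cycles. Confirm the best, optimise duration there, and then compare dye release between powders of measured size.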